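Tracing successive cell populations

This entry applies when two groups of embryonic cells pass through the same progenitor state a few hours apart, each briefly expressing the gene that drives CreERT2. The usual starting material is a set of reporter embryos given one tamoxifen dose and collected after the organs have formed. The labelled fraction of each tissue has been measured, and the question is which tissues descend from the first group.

1. Delay the dose in successive litters and compare tissues within each embryo. Those losing label first derive from the earlier group, which shuts off the driver first.

2. Compare nuclear Cre between stages stained together. Tamoxifen acts for at least a day, so stronger expression later can make even an early dose favour later cells.

3. To mark early cells directly, choose a driver that later cells lack. Do not count on drug clearance, because dosing before a weak driver starts gives sparse label with unproven selectivity.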